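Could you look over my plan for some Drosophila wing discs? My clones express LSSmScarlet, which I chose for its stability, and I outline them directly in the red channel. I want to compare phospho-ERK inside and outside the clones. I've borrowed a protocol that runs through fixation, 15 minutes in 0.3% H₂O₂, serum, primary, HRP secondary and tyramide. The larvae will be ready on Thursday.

Drop the H₂O₂ step. Even that mild dose can quench LSSmScarlet completely and erase your clone boundaries, because general stability does not imply peroxide tolerance. Detect phospho-ERK with a far-red conjugated secondary instead.

If that is too faint, pilot tyramide without the peroxide block, including discs with no HRP conjugate to reveal endogenous activity. Develop briefly, as tyramide buffer also holds a little peroxide and reporter survival in it is unproven. Image the same clones before and after at matched settings, beside buffer-only discs, and proceed only if faint clones persist.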